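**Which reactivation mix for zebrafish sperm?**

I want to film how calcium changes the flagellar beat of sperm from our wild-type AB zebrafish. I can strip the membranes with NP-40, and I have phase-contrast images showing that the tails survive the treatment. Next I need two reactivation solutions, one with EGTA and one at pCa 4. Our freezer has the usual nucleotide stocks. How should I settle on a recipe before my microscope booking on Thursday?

**Best answer:** Most people tune ATP for a lively beat in EGTA, then add calcium. That can leave the calcium slide motionless. Extra ATP speeds the beat but reactivates fewer sperm, especially at pCa 4, where 150–200 µM can stop them all.

Start at 50 µM ATP, with 50 µM ADP to reduce frequency variation. The cutoff rests on limited evidence, so try 50, 100, 150 and 200 µM ATP in both solutions, scoring fraction beating separately from speed. Use whichever level gives the most steadily beating cells in calcium for everything.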